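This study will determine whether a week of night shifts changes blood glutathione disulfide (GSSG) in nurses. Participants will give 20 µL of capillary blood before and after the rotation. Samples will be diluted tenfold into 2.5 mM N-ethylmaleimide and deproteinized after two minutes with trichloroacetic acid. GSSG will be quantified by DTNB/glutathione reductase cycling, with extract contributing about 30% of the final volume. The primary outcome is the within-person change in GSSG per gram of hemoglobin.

N-ethylmaleimide will be removed with 1-octanol, because the solvent largely determines sensitivity at this extract loading. Conventional dichloromethane extraction suppresses cycling by about half, and chloroform and ethyl acetate suppress it more. Calibration can compensate for that bias, but small changes would remain harder to detect. Octanol retains approximately 95% of the rate and requires no evaporation.

Each 150 µL supernatant will undergo three extractions with 750 µL octanol, each comprising two minutes of shaking, 30 seconds at 10,000 × g and removal of the upper layer. The aqueous phase will be neutralized with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base. Standards will undergo every step, and all reactions will run at one temperature.

Before analysis, we will compare a processed standard with GSSG in plain buffer. Marked slowing will prompt tests of acid alone, acid with solvent, and both with N-ethylmaleimide. The lowest standard should reach three times the blank rate.

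Blank-subtracted slopes will be divided by the calibration slope and normalized to hemoglobin. We will report the mean paired change with its 95% confidence interval.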